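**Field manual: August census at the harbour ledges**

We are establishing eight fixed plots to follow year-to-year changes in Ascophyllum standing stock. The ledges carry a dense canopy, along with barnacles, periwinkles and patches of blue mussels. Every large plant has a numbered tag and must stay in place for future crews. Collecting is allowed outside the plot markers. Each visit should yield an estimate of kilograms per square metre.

1. Record each plant's length and its girth 2–3 cm above the holdfast. Maximum girth calibrates better, but mussels settling in the canopy enlarge it and mimic growth.
2. Leave stuck shoots together, because tearing mussel threads loose breaks the plant.
3. Keep tape height and tension fixed, since girth errors are magnified in mass.
4. Measure, harvest, clean and weigh about 200 outside plants. Fit ln(mass) against ln(length × basal girth) to convert plot readings, correcting back-transformation bias.
5. Log fouling and repeat some readings, because the mussel effects remain unquantified.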